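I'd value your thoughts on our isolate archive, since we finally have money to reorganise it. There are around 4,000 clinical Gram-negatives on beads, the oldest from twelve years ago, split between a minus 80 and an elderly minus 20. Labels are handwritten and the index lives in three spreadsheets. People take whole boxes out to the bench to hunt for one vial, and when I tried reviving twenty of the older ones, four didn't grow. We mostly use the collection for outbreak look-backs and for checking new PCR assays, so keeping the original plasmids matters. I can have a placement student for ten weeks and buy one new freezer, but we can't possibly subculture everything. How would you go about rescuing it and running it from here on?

I'd buy an alarmed minus 80 and move the collection without subculturing, starting with the minus 20, where losses are likeliest.

1. Spend two weeks merging the spreadsheets into one database, with a unique ID and box position per vial, keeping the old identifiers.
2. Allow five weeks to inventory and apply cryogenic barcode labels, one box at a time on dry ice. About 160 vials a day will do it.
3. Along the way, revive about 100 isolates across ages and freezers, since four failures in twenty can't show where the damage lies.
4. Use the last three weeks to rescue outbreak strains, PCR controls and irreplaceable isolates from the worst groups.

For rescue, streak one bead on blood agar. If nothing grows, try several in tryptic soy broth for 48 hours. Keep dead vials, as they may still yield PCR template.

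To preserve plasmids, freeze a sweep of the first pure growth in 15 to 20% glycerol broth, confirming identity and the key gene by PCR. If the gene is missing, return to the original and try selective agar, recording that you did.

From then on, keep master and working vials of important strains in separate minus 80s. Have people look up the position first and remove one bead using a cold block. Appoint a curator, log withdrawals and check a sample annually.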